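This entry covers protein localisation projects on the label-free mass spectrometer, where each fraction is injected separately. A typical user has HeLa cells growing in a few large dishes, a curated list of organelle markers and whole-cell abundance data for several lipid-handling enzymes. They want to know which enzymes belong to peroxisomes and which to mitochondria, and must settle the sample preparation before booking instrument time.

1. Start with differential centrifugation. Pelleting rate scales as diameter² × (particle density − medium density), so the generally larger size of mitochondria probably explains their distinct profile. An 8–18% equilibrium iodixanol gradient sounds cleaner, but sorts by density and can leave this pair close together.
2. Homogenise gently in isotonic, detergent-free sucrose to preserve organelles, then remove unbroken cells at 200 × g.
3. Take nine pellets at rising force, ending near 120,000 × g, and retain the supernatant. Fine steps reveal different distributions even when every pellet is mixed.
4. Divide each protein's fraction intensities by their total, so that you compare shapes independently of abundance.
5. Examine peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion markers, because these pairs are likeliest to overlap. Merge unresolved classes.
6. Confirm marker separation in a replicated pilot, because support comes mainly from one human line and laboratories disagree. If trying a gradient, blot it for both organelles. In mouse liver, pelleting followed by denser iodixanol separates them well, with peroxisomes banding denser.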